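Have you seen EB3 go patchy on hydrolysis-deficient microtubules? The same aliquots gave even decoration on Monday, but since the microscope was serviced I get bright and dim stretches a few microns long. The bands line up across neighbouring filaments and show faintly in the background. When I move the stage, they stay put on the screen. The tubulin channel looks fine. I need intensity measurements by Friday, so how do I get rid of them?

Those bands are almost certainly interference fringes in the EB3 excitation light. Real differences in decoration would move with the microtubules, whereas yours stay fixed on the screen, cross neighbouring filaments and appear in the background. The tubulin channel can look fine because fringes depend on wavelength and each laser's alignment. Keep using the same aliquots.

To confirm, image a uniform fluorescent layer, such as labelled BSA or streptavidin on a coverslip, with your EB3 settings. Assuming you are using TIRF, change the angle slightly and watch whether the bands shift. Clean the objective, apply fresh oil without bubbles, check that the filter cube is seated, and compare the angle with Monday's settings. If the bands persist, send the image to the service engineer today and ask them to check beam centring, focus at the back focal plane, and any dusty or tilted optics. If you have ring TIRF, turn it on, since it averages out most fringes.

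For Friday, flat-field correction should be enough if the pattern is stable. Take 20 to 30 images of the uniform layer at different stage positions, calculate their median, subtract the camera dark image and normalize to a mean of one. Divide each dark-subtracted EB3 image by this reference, then subtract local background as usual. Keep the angle, focus and camera crop identical, and collect references before and after each session. Dividing by the tubulin channel will not work because it lacks the same pattern.

Test the correction by imaging one microtubule at several positions, where it should give the same intensity apart from bleaching. If the fringes drift, use another microscope, or try widefield or spinning disk if the signal allows. Reacquire your controls either way, because intensities from before the service are no longer directly comparable.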